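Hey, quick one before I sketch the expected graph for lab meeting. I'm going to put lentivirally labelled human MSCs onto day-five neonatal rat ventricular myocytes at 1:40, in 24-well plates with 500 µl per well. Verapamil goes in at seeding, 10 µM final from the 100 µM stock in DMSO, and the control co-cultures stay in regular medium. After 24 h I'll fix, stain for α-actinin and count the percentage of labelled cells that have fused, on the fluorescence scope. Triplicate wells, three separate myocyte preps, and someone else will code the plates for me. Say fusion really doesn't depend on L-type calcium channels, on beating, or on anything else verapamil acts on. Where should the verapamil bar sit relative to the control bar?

If verapamil's targets don't matter, my first instinct is to draw equal bars, but that requires the wells to be otherwise alike, so I'll check what goes in with the drug. Getting 10 µM from a 100 µM stock is a tenfold dilution, meaning 50 µl of stock in each 500 µl well. That puts the treated cultures in 10% DMSO, while the controls get none.

Could that be small enough to ignore? Cultures usually tolerate about 0.1%, and trouble often starts around 1%. Ten percent is roughly 1.4 M, a freezing-medium concentration, here held at 37 °C for a full day. I'd expect disrupted membranes and cytoskeleton, myocytes rounding up and dying, and poor attachment of the MSCs, which meet the solvent just as they need to settle and make contact. DMSO can promote membrane fusion in some settings, but over this exposure I'd expect toxicity to dominate.

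Would scoring a percentage of labelled cells cancel the losses? Only if fused and unfused cells were lost equally and the survivors had the same opportunity to fuse. A damaged myocyte layer removes that opportunity. The few remaining cells could also give an erratic percentage, with labelled debris on α-actinin-positive remnants passing for fusion. All three preps would share this bias, and coding the plates wouldn't remove it.

So as written, I'd expect the verapamil bar to sit well below control, possibly near zero or with too few cells to score, because of the DMSO. I'd make a 10 mM stock and dilute it 1:1,000 into medium, equivalent to 0.5 µl per well, then give the controls the same 0.1% DMSO and record total attached labelled cells too. With that change, and your assumption about fusion, I'd sketch the two bars at the same height.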